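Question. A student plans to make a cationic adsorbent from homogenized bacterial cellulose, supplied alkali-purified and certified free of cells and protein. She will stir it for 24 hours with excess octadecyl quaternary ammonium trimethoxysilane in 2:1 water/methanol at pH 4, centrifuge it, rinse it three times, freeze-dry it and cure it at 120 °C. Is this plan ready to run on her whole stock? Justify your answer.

Model answer. Culture debris masking the surface would be the usual concern, but this material is already purified.

More important is that rinsing precedes fixation. When a treatment relies on heat to become permanent, only what survives the earlier handling can be fixed. An excess of reagent is little help if it all remains washable.

Here the acid keeps silanols stable and slows their condensation, so three rinses may leave the oven nothing to cure. She could spend her entire stock making practically unmodified cellulose.

Cellulose nanofibrils treated at pH 4 and washed before curing keep only traces of this silane. Near pH 8 they become cationic and withstand washing, probably because condensation happens in the flask. Bacterial cellulose may well behave alike, but needs a pilot first.

She should stir the silane in water at pH 8 for two hours, add a small portion of cellulose dispersed in methanol, recheck the pH and stir for 24 hours unheated. A pH 4 portion and an untreated one should go through the same workup. She should scale up only if the product has a positive zeta potential after an ethanol wash, and electron microscopy shows a tolerable amount of the aggregates that pH 8 can produce.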